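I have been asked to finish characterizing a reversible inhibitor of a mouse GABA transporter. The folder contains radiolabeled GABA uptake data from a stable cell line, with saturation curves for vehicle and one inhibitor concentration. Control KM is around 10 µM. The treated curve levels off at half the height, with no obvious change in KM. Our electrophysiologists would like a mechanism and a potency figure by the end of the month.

My first impulse is to write "noncompetitive" and give them one number. But that would rest on the KM of a flattened curve, the shakiest estimate in the folder. A working transporter piles up ahead of its slowest step. If that leaves it facing inward, and our compound prefers that shape, adding GABA will strengthen inhibition. I could miss a roughly threefold change in potency.

Above all, then, I need complete inhibition curves at 0.5, 10 and 50 µM GABA, run together. I will confirm that uptake is linear and copy the preincubation from the saturation assays, since earlier exposure to substrate could alter the shift.

From those I get R, the IC50 at 0.5 µM divided by the IC50 at 50 µM, with its confidence interval. My landmarks are about 0.2 for competitive, 1 for pure noncompetitive and 20 for uncompetitive inhibition. Values in between point to mixed binding.

Next I fit 1/IC50 = (1 − θ)/Kic + θ/Kiu, with θ = [GABA]/(KM + [GABA]). This gives the electrophysiologists a potency for their GABA concentration. Kic and Kiu are apparent constants for the resting and saturated carrier, and I cannot call them state affinities without a cycle model.

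Will the old curves agree? With a fraction f of Vmax left, relative KM should be f + (1 − f)Kiu/Kic. My f is 0.5, so KM could at most halve. An interval covering both the prediction and 1 settles nothing. One that excludes the prediction sends me back to equilibration and protocol differences.

If we have a suitable radioligand, I will compare displacement in sodium and potassium buffers. Weaker displacement in potassium suggests outward preference, stronger suggests inward preference, and a mixed inhibitor may not shift. I will also plot reciprocal binding against inhibitor at several GABA levels. Parallel lines would mean mutually exclusive binding, which can accompany even uncompetitive transport inhibition.

These expectations come from a handful of serotonin transporter ligands, and our carrier's ion coupling differs. Until I have R, my wording is "apparently noncompetitive, possibly severalfold more potent at high GABA."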